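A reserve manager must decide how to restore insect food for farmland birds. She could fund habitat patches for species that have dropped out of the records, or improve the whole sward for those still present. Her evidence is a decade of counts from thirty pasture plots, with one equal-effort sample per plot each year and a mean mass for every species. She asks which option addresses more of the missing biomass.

Her choice depends on separating real losses from chance absences. Suppose a species has body mass m and a Poisson count with mean λ. It is missed with probability exp(−λ). Across two independent samples, its expected contribution to loss is therefore −mλ₁exp(−λ₂). This is negative even when nothing changes.

We need a baseline in which λ₁ = λ₂. Reshuffling pooled years at their original totals fails, because a uniform decline survives the shuffle and gets subtracted as noise.

Randomly halving one sample, however, gives two counts with the same mean, λ/2. Their expected loss is approximately −m(λ/2)exp(−λ/2), balanced by an equal gain. Halves from different years give approximately −m(λ₁/2)exp(−λ₂/2), which reduces to that baseline when abundance is constant. Whole samples do not, so the time comparisons must also use halves. The procedure follows.

1. Divide each sample's N individuals randomly into A, of size k, and B, of size N − k. Draw k from Poisson(N/2) until 0 < k < N.
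2. Partition both ways for lag zero. Loss is minus the biomass of species unique to the first half, gain is that of species unique to the second, and the persisting term is total change minus both.
3. Partition A against A and B against B across years, from several starting years, retaining lags with two or more year pairs.
4. Regress each term on lag, including zero, with random effects for plot and both years.
5. Repeat on 1,000 random subsets without reusing a plot-year within any subset. Summarize slopes by their median and middle 95%, per half-sample, and check that trends survive dropping lag zero.

A decline mainly in the persisting term points toward the whole sward. Losses that deepen without matching gains point toward the missing species, though these may merely be scarce. Clumping violates the Poisson assumption, so she should check the baseline against duplicate field samples before committing money.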